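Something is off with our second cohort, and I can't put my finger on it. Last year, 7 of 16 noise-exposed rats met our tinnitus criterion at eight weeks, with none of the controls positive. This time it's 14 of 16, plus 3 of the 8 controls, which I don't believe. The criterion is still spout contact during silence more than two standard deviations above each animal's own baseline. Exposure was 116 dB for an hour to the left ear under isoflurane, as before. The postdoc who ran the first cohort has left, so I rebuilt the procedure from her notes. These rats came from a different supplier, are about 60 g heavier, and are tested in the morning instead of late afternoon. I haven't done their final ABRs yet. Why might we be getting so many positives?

My best bet is that the rebuilt procedure is letting baseline drift count as tinnitus. Three positive controls can't be explained by the exposure, so look first at what both groups share. Some of the 14 are probably real, but you can't yet say which.

1. The baseline may be too tight or calculated differently. Too few sessions, using the standard error, or calling a positive from one session instead of several all inflate the count. Run last year's raw files through your analysis and see whether you get the same seven rats. Then compare baseline standard deviations between cohorts.

2. Suppression may be fading. If you train with shock, check whether she kept it on after exposure and you turned it off, since that alone can push controls past a baseline cutoff. Weaker training, missed refreshers or extra unreinforced tests would also do this, and heavier rats from another supplier may respond differently to the same shock. Look for a steady climb in the controls, measure the shock at the grid, and compare old program files and session logs with yours.

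3. Thirst may have changed. Morning testing alters the time since watering, and a fixed ration becomes more severe as rats grow. Check whether contact during sound has risen too. If so, score silence relative to sound and restore last year's deprivation interval and test time.

4. The exposed rats may have more hearing loss, through supplier differences, speaker placement or a leaky plug in the right ear. That could add positives, though not among controls. Do the ABRs on both ears now, controls included, and measure the exposure level at the ear position.

I'd do the reanalysis and plot every rat's sessions first, since that takes an afternoon and should separate the first three. A call to the postdoc is also worthwhile, especially about exclusions and unwritten habits.

Don't adjust the cutoff until the numbers look right. If shock was dropped, keep a mild, intermittent, capped schedule unchanged from baseline onward in all groups next time. Tinnitus-like licking can survive that, though some rats may still learn to treat tinnitus as silence. Restoring it now is less certain, so check that controls return to baseline and analyze it as a separate phase. If the drift can't be resolved, compare continuous change scores against concurrent controls and keep the cohorts separate.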